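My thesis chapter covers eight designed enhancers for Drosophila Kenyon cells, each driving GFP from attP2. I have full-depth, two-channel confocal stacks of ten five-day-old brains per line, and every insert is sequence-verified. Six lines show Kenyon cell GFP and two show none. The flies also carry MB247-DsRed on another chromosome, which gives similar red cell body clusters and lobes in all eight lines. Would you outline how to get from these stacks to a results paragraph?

You can treat the two dark lines as ordinary negatives and finish with your existing data.

The time to hesitate is when GFP is the only evidence that Kenyon cells exist. A line that has lost them, or changed their identity, can then pass for one with a silent enhancer, even with verified inserts at a common site. That calls for a co-stain such as Dachshund, and an inconclusive verdict if both signals are missing. Your MB247-DsRed label is independent of the test constructs and looks normal in the dark lines, so that extra stain is unnecessary.

1. Locate the Kenyon cell bodies around the calyx in each stack, and outline them using the red channel.

2. Examine GFP through the full depth of each cluster. Use the same display settings and background threshold for every line.

3. Record the red and green scores for each brain. Note any GFP outside the mushroom body separately, since it bears on specificity.

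4. Call a line active when GFP appears in the labelled Kenyon cells. Call it inactive at this age when those cells show only background green signal.

5. Tabulate all eight lines with their brain counts. On the observations you describe, six are active, two are inactive and none is unresolved.

6. Divide active lines by all tested lines. This gives six of eight, or 75%. Quote the counts with the percentage because the set is small.

7. For each negative, once scoring confirms it, write, "GFP was undetectable in MB247-DsRed-positive Kenyon cells in all ten brains from five-day-old adults." Show both channels beside a positive line so that readers can see the cells for themselves.

Limit the conclusion to the age and the labelled population that you examined, since these stacks say nothing about larval or pupal activity.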